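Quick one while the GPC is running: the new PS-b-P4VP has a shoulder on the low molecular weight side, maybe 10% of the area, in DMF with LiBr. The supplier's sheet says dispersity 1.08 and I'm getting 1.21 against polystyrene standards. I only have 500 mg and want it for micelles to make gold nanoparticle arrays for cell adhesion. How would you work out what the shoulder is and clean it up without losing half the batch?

My first guess is PS homopolymer from chains that died before the P4VP block grew. The 1.21 alone wouldn't worry me, since PS calibrates poorly in DMF and P4VP can tail through column interactions.

Stir 20 mg in 2 mL of cyclohexane at about 40 °C for a few hours, centrifuge warm, and run NMR and GPC on the dried extract and the residue. An extract without the pyridine signal near 8.3 ppm, plus a smaller shoulder in the residue, confirms homopolymer. If that works, extract the rest two or three times, keeping every fraction. You should lose little beyond the impurity.

A very PS-rich diblock may disperse as micelles instead. In that case, dissolve it in a little chloroform and add hexane slowly until most has precipitated, which should leave the free PS enriched in the liquid. If the shoulder isn't PS, rerun with a little triethylamine in the eluent, if your column allows it. A change points to adsorption, while a persistent shoulder suggests shorter diblock, which I'd leave alone.

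Before treating the whole batch, try an array with 10 mg at 5 mg/mL in toluene. Free PS binds essentially no gold and burns off in the plasma, so if SEM shows good order and spacing, use it as is, calculating gold loading from the pyridine content by NMR.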